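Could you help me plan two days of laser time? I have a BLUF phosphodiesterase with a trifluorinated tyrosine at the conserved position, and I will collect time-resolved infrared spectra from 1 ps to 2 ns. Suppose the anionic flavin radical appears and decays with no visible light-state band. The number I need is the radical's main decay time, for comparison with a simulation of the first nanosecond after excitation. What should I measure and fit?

Time-resolved infrared follows the bulk of the excited molecules just after a flash, and a small, long-lived population can escape it. This becomes a problem when a missing light-state band is used to declare an enzyme inactive, since a rare state can accumulate under steady illumination. Such a claim would need a functional assay in light and darkness.

Your target is the main decay time within the first nanosecond. That is a property of the majority, which is exactly what the instrument sees.

Space your delays closely at early times and more widely later, and include negative delays for the baseline. Flow or move the sample so that each pulse meets dark-adapted protein. Fit the spectra globally, allowing for the instrument response and for both the rise and decay of the radical. Check the residuals, and compare the radical's decay with recovery of the flavin ground-state bleach. Use the second day for repeats to estimate the uncertainty.

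Go ahead with the infrared measurement alone, and compare its dominant radical decay time with your simulation.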